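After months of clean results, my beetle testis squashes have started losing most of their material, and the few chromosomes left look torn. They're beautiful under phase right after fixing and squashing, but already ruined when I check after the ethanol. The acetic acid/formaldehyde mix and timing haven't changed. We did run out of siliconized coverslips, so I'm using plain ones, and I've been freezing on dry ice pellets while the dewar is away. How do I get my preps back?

You're almost certainly losing the material when the coverslip comes off, and the plain coverslips are my first suspect. Tissue sticks to untreated glass about as well as to the slide, so lifting it takes most of the squash and tears the rest. Dry ice pellets probably make it worse, because they touch the slide in only a few places and can leave the prep partly liquid.

Until new coverslips arrive, coat your own. Dip them in Sigmacote in the hood, let them dry, rinse in water and dry again. The original Rain-X glass treatment also works if you buff off the haze. A drop of water should bead up on the finished surface. Keep either product well away from your slides, which need to stay sticky.

For freezing, bury a flat aluminum block in the pellets for at least 20 minutes, wipe the frost off its top and lay the slide on it, coverslip up, for five to ten minutes. With the slide still on the block, put a razor under one corner and flick the coverslip off in one movement, without sliding it. Get the slide into cold ethanol immediately, since it thaws in seconds. Borrowed liquid nitrogen in a small benchtop dewar would do just as well.

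To confirm the cause, make four preps from spare testes, trying plain and coated coverslips with both pellets and the block. Note a good field on each under phase, then look at both the slide and its removed coverslip before any ethanol. Tissue on the coverslip points to sticking, while a wet or smeared patch at lifting points to poor freezing. If you're short of beetles, just make both changes together.

Should material still go missing, particularly if it survives lifting but washes off in ethanol, switch to a fresh box of charged or poly-L-lysine slides. Leave the fixative and timing alone, as your phase check shows they're doing their job.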